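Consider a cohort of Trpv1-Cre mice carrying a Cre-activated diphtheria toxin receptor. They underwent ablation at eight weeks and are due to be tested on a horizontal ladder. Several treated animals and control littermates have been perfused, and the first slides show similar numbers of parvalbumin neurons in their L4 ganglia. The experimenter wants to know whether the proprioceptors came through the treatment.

Start with what a ganglion count contains. Its N proprioceptors are a mixture of back, abdominal and limb subtypes, each with its own developmental gene expression. Some back-type cells express Trpv1 in the embryo. Recombination is permanent, so they still carry the receptor at eight weeks.

Let s be the back-type share and k the fraction of that subtype killed. If other subtypes survive, the remaining count is N(1 − sk), and the fractional loss is sk.

At L3-L4, s is roughly 0.1. Taking k = 0.5 gives a 5% loss, easily hidden by variation between animals. At mid-thoracic levels, s is roughly 0.6, and the same k gives 30%. In a leg muscle, s is effectively zero, so no value of k changes the result. Sampling must therefore include places where s is large, always against littermates.

1. Keep T6-T9 ganglia separate from L3-L4 and count parvalbumin neurons per ganglion. Add Runx3, since parvalbumin-positive cutaneous cells dilute the difference further.
2. Label erector spinae and a hindlimb muscle for VGLUT1 and neurofilament. Count innervated spindles and tendon organs in matched regions. Use absolute numbers, because any absent spindle drops out of a percentage's denominator.
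3. Label thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on cell bodies and proximal dendrites in the median motor column, which drives the back, and the lateral column, which drives limbs. Lumbar sections provide both.
4. If the answer remains unclear, pair parvalbumin with in situ probes for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb). Try adult controls first, as these markers were established in embryos and newborns.

Selective loss predicts reduced thoracic counts, back endings and median column boutons, with limb measures preserved. The value of k is unknown, and the lineage may cover only part of the back subtype. A reporter cross gives the labeled fraction at each level, which estimates sk if every marked cell dies.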